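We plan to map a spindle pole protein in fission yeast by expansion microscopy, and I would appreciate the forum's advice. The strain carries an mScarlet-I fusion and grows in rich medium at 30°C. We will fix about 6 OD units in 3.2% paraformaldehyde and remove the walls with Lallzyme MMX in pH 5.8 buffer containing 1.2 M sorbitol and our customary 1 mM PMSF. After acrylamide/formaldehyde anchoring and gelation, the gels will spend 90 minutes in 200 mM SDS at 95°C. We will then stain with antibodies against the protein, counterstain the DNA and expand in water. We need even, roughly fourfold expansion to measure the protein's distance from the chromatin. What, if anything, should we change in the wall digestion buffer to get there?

Even expansion requires thorough wall removal, because hot SDS denatures proteins but does not dissolve the glucan network. Residual wall would restrain the cell while the surrounding gel swelled. The question is therefore whether anything in this buffer hinders digestion or damages the target.

PMSF deserves the closest look, since habit alone does not justify it. Lysis of budding yeast by Zymolyase relies partly on a protease that opens the mannoprotein coat, so a serine protease inhibitor can interfere there. Lallzyme MMX, however, is a fungal glucanase and pectinase preparation, and the load-bearing fission yeast wall consists of alpha and beta glucans. The enzymes that cleave these use acidic catalytic residues, which PMSF does not attack. A helpful contribution from a contaminating serine protease is conceivable, but nothing stated suggests that digestion depends on one.

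The opposite risk is that proteases insensitive to PMSF could damage the target. However, the cells are already crosslinked, which offers some protection, and no loss of staining is described that would justify more inhibitors. Loss of mScarlet-I fluorescence during denaturation is immaterial because detection is by antibody.

A pH of 5.8 would be low for Zymolyase, but it suits enzymes made for acidic winemaking conditions, so neutralizing the buffer would probably slow digestion. The sorbitol is inherited from live protoplast work and may be less necessary after fixation, but it is compatible with wall digestion and washes out before gelation. Growth in rich medium at 30°C gives no reason to expect unusually resistant walls.

The digestion buffer should be left as it is. Roughly fourfold, even expansion is likely, with good confidence in the buffer chemistry and somewhat less in complete digestion by any given enzyme lot. The one precaution is to calibrate distances against nuclear diameter before and after expansion, since gel size alone could conceal under-expanded cells.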